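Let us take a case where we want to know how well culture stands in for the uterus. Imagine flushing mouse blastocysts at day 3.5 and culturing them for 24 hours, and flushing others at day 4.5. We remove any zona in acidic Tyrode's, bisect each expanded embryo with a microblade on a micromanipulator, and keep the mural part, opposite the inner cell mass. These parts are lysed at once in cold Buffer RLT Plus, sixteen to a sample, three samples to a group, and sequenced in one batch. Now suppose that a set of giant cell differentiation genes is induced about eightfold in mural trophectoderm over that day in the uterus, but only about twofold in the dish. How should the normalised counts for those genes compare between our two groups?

Both groups start from the same day 3.5 state and are collected at the same nominal age. If the starting expression is one unit, the uterine samples reach eight and the cultured samples two. The question is whether collection or measurement would distort that ratio.

One concern is selection at flushing. By day 4.5, embryos are attaching, so those recovered may be the less advanced ones. To erase the contrast, they would need to have missed most of the uterine induction. Attachment is still early at this stage, however, and flushing ordinarily recovers peri-implantation blastocysts. Selection might trim the difference but is unlikely to remove it.

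A second concern is that the embryos differ in size and shape, so the cut might include different amounts of polar trophectoderm or inner cell mass. The inner cell mass is a visible landmark in both groups, and even if non-expressing cells supplied a tenth of the RNA in the uterine samples alone, the ratio would fall only to about 3.6. The minutes spent on zona removal and cutting, followed by immediate lysis, leave little time for a differentiation programme to change.

Finally, normalised counts measure relative abundance. Differences in cell number and RNA yield are largely scaled out, and the induced genes would have to dominate the library, or accompany a broad shift in one direction, to distort that scaling badly. A limited set of differentiation genes should not upset median-ratio or similar normalisation.

The normalised counts for these genes should therefore be about fourfold higher in mural trophectoderm from embryos flushed at day 4.5 than in that from cultured embryos, a log2 difference of about 2. The separate eightfold and twofold inductions will not be visible, because no day 3.5 baseline is sequenced.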